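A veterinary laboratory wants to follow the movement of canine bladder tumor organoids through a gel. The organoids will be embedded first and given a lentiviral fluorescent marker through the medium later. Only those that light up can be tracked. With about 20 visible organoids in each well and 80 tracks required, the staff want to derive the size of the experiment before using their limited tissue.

Each visible organoid becomes positive with some probability f, so a well supplies 20f tracks on average. The required number of wells is therefore 80/(20f).

Everything depends on f, which requires the vector to cross the gel. In solidified Matrigel, f is near zero and the well count becomes impractical. Mixing in an equal amount of packed 0.5 wt% alginate microgels can lift f to around 0.8–0.9, giving five wells. You cannot derive that value by combining Matrigel's barrier with bulk alginate's narrow pores, since the composite is far more accessible than either suggests.

Accordingly, prepare the 1:1 mixture at 4 °C, seed just below the surface, and gel it at 37 °C for 5–10 minutes before overlaying vector.

That range for f comes only from human breast cancer organoids carrying one reporter. Measure it in canine tissue a few days after trying several doses and exposures, with plain Matrigel, suspension-labeled and untreated controls, and then recalculate. Note that f counts organoids, so cell coverage needs its own measurement.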